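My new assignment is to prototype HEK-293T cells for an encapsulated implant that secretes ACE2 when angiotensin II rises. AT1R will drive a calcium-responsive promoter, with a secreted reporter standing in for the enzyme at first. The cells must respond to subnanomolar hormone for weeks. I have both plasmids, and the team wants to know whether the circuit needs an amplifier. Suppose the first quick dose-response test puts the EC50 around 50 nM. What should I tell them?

A quick curve like that usually comes from co-transfecting receptor and reporter and dosing the cells a day or so later. For this sensor, that procedure yields an EC50 over a hundred times higher than a selected pool with AT1R integrated. It would be the wrong basis for designing an implant.

I'll integrate AT1R with Sleeping Beauty, select with antibiotic for roughly ten days, and transfect the reporter into the pool. Clones can wait, as they add little further improvement in EC50. Then I'll run a full curve, paying most attention to output at the hormone levels the implant must sense.

Is that sure to work? I can rely on the large sensitivity gain in these cells, even with a transient reporter, and on the pool reaching the subnanomolar range. Whether it makes enough protein at our target concentration is something I must read from the measurements. Plasmid titration is the uncertain route, since it changes induction but its effect on EC50 isn't established. I'll tell the team that we are making the pool now and deferring the amplifier.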